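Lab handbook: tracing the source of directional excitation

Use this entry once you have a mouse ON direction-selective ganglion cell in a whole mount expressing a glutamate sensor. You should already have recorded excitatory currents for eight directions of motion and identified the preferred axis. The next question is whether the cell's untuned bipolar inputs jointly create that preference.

Most people first seek tilt in the cell's bar-noise map. Pooling can hide size, orientation and surround differences, which in models rival kinetic gradients.

1. Image individual terminals during 20 µm bar noise at several orientations, because merging distorts widths.
2. Regress width, orientation, surround and kinetics on preferred-axis position, because identical timing still permits tuning.
3. Predict held-out motion from summed input fits, because these mechanisms need confirming in tissue.
4. Equalize each property in turn, because the tuning lost measures its contribution.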